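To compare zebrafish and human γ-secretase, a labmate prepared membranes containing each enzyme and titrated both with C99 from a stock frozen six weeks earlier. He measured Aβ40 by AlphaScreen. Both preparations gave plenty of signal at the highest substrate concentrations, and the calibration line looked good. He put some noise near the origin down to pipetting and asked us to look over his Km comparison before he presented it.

Rerun both species side by side with C99 used directly after purification. Six-week-old stock can support high maximal activity yet scramble the low-substrate signals that determine Km. His calibration cannot exclude this, because synthetic peptide does not reproduce the suspected aggregation. That explanation is unproven, but he can test the readings by making a dilution series from his weakest reactions, with equivalent C99 in the standards. Each halving should halve the calculated Aβ, within replicate error. He should compare Km values only from data that pass, since averaging cannot remove bias.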